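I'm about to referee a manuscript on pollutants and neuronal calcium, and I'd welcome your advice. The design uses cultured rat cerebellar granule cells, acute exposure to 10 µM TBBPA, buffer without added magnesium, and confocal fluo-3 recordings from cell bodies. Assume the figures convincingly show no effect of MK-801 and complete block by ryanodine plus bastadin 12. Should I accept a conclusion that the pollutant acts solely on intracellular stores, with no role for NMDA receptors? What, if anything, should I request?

Request ⁴⁵Ca uptake before accepting it. Under these conditions, TBBPA also drives NMDA receptor-dependent influx, which can roughly double uptake and persists when store release is blocked. Cell-body recordings miss it, so the figures could be entirely correct and the conclusion still wrong. I would ask for the following.

1. The authors should test several concentrations, such as 7.5, 10 and 25 µM. At the highest, somatic imaging does reveal NMDA receptor involvement.
2. They should use four five-minute pretreatments: no blocker, 0.5 µM MK-801, 200 µM ryanodine plus 2.5 µM bastadin 12, and all three drugs together. They should also show that MK-801 blocks the response to 100 µM glutamate.
3. They should compare fluorescence as a percentage of baseline at both one and five minutes, as inhibition may only be clear later.
4. Wherever MK-801 leaves the somatic rise intact, they should add 1 µCi ⁴⁵CaCl₂ with TBBPA to pretreated wells of four million cells each. After ten minutes, they should wash with ice-cold calcium-free medium containing 2 mM EGTA, dissolve the cells in 0.5 M NaOH, and count by scintillation.
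5. They should calculate evoked uptake by subtracting counts from wells given the same pretreatment without TBBPA. Insist on this. MK-801 by itself cuts basal uptake by about half, while the store blockers raise it by about 70%, an increase that MK-801 also prevents. A single vehicle control would confuse those shifts with effects on the TBBPA response.

Then ask for a verdict at each concentration. A somatic rise reduced by MK-801 shows receptor involvement. An unchanged rise with reduced evoked uptake shows influx that imaging missed. If neither falls, there is no detectable contribution.

If the authors cannot measure uptake, have them remove "solely," report that the somatic rise depends on ryanodine receptors, and state that their experiments leave NMDA receptor influx unresolved.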